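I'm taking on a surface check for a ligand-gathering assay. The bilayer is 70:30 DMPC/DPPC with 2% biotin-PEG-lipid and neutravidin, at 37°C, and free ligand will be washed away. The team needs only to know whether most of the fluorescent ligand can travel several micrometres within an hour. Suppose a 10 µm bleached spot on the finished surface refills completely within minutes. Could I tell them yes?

Rebinding from solution might mimic movement, but the wash removes that supply. I pause longer over putting protein on lipids so recently melted, since additions near a phase boundary can create structure that the starting material lacks. Indeed, neutravidin probably induces small gel domains in this very mixture, and complete recovery would conceal them.

Could they change my answer? They mislead when recovery is taken as proof of one phase. I'm being asked whether ligand gets from one place to another, and I'll be watching it do so on the final surface, with any domains already present. Full recovery shows that the routes are connected, and the measured time includes every detour.

So I could say yes. I'll run the ordinary bleach and report that the ligand is mobile over the required distance, well within the hour.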